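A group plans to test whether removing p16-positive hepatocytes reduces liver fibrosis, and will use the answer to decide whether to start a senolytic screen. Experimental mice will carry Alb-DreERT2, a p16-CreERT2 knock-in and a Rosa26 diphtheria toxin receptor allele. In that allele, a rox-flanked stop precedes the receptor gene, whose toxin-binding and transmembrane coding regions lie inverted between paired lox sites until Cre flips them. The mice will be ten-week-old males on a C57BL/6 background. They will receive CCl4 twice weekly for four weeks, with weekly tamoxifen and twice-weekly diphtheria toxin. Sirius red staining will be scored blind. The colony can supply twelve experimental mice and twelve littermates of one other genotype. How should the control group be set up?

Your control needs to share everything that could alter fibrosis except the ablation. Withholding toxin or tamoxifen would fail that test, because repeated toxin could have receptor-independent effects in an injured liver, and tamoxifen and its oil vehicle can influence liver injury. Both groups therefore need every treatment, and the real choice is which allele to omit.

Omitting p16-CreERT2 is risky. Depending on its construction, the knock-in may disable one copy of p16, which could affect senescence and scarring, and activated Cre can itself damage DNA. Both groups should therefore carry it. To choose between the other two alleles, ask which unintended cells the toxin could kill in your experimental mice.

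Dre alone will remove the stop in most hepatocytes, but the toxin-binding and transmembrane regions stay inverted, so those cells cannot make a working receptor. Cre alone will flip those regions in p16-positive cells elsewhere, including macrophages and stellate cells, leaving only the stop to protect them. If it leaks, their loss could change fibrosis. A receptor-free control would escape that killing, and you would credit the difference to hepatocytes. A control lacking only Dre would share it. That leaves Dre activity unmatched, which seems the smaller risk.

I would use twelve male littermates carrying p16-CreERT2 and the receptor allele at the same copy numbers as the experimental mice, but lacking Alb-DreERT2. House the groups together and give identical CCl4, tamoxifen and toxin. As one precaution, confirm in the harvested livers that p16-positive hepatocytes were depleted, so that a failed ablation doesn't cancel your screen. I am fairly confident that this is the best single control for this construct.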